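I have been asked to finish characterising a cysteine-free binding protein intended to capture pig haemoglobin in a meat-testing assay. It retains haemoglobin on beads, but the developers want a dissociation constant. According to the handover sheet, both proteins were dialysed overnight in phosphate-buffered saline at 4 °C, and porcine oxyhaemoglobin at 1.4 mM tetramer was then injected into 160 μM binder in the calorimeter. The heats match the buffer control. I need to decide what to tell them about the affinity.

A calorimetric trace describes the proteins as they are after preparation, and oxyhaemoglobin releases superoxide and peroxide as it stands. Above roughly 1 mM tetramer, one cold night without reductant may be enough to spoil a binding surface. I therefore cannot infer anything about affinity yet.

Could I rescue the leftovers? Late reductant may not undo the damage, and a normal visible spectrum would only reassure me about the haem. I need new batches of both proteins.

I will dialyse them overnight at 4 °C in phosphate-buffered saline with fresh 1 mM β-mercaptoethanol, saving the dialysate for dilutions. At 25 °C, I will inject 2 μL portions of 1.3 mM tetramer into 160 μM binder. I must subtract a complete haemoglobin-into-dialysate run, since tetramers splitting on dilution contribute their own heat.

This precaution comes from one receptor system, where oxidation was inferred, so it may not carry over to pig haemoglobin. I will try a known binder against both haemoglobin preparations. If only the protected one binds, I can blame the handling.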